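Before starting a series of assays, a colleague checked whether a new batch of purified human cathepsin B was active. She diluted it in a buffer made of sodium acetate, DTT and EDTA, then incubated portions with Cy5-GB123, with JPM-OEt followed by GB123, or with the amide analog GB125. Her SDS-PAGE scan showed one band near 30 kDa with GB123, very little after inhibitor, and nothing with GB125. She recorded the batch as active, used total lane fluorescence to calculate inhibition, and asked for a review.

Her analysis is sound. The concern with these probes arises when serum albumin is present, as in lysates of cells labeled in serum-containing medium. The non-quenched probe and its amide analog can both label albumin without the warhead, leaving a strong band near 66 kDa that survives SDS-PAGE. That band inflates lane totals and makes inhibition look weaker than it is.

Her tubes held purified enzyme in acetate, DTT and EDTA, with no serum or carrier albumin. The empty GB125 lane is therefore the expected result and shows that labeling needs the warhead. Suppression by JPM-OEt shows that it also needs active protease.

Because the enzyme band is the only signal, measuring the lane is equivalent to measuring the band. With equal enzyme loaded and background subtracted, she can keep the usual calculation: percent inhibition = 100 × (1 − signal with inhibitor / signal without inhibitor). She needs no albumin correction, quenched probe or extra control, and the batch can go into use.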